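A hasty reader could decide that sea urchin skeleton genes don't need β-catenin, since they still switch on when its production is blocked shortly after fertilisation. But the little protein already made is enough. Blocking before fertilisation reveals the dependence.

Worm lamin, which lines the nucleus, can mislead too. Phosphorylation loosens it at meiosis so that detergent washes it out. Mutants missing a few phosphorylation sites wash out normally despite defective lamin redistribution, possibly because extraction needs little phosphorylation. Both outcomes seem to be satisfied by a fraction of the normal input.

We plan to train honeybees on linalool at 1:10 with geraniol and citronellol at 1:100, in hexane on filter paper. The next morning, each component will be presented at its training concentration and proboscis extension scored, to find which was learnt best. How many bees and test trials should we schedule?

Before counting bees, notice that this outcome may also demand very little, so a large shortfall could go unseen. A weak memory, like leftover β-catenin, probably suffices for a full response when the odour is strong. All three components could then appear equally learnt, however many bees you add. Here the thing to reduce is the test stimulus, so budget for nine component tests per bee, reaching tenfold below the weakest training concentration.

1. Prepare every component at 1:1000, 1:100 and 1:10. Pilot the series, expecting differences at 1:1000.
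2. Confirm in separate bees that each can be learnt and discriminated at 1:1000.
3. Train at least 30 bees per blend.
4. Test from weakest to strongest, randomising odorants within each dilution and giving a briefly rewarded blend trial between tests.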